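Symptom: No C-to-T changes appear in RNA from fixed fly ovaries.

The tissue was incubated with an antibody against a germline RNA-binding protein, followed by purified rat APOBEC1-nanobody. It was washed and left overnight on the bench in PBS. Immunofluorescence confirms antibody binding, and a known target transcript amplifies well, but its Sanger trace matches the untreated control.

Likely cause: Salt and cool incubation both inhibit this enzyme. Expect blank traces at 75 mM NaCl or 25 °C, even with sound protein.

Remedy: Use PBS only for binding and washing on ice, where it keeps editing temporarily off. Rinse twice with cold buffer containing about 20 mM NaCl, then leave the tissue in that buffer overnight at 37 °C. Look for minor T peaks, since even test RNA reaches only about 25%.

Check: Findings vary among labs, so compare low and high salt on a control RNA before discarding reagents.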